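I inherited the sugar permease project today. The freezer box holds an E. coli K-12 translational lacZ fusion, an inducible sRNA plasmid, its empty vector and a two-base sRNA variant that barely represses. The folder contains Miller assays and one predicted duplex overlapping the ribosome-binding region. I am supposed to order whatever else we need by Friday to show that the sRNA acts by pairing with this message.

Before ordering anything, I must find every place the mutated segment could pair. If it binds twice, the variant breaks both duplexes, and repairing only the predicted one could make a real interaction look false.

I'll compare the 10–15 sRNA nucleotides around the change against the entire leader and early coding region, allowing wobble pairs. Then I'll mask the top hit, predict again and check by eye. Short, weak matches stay on my list wherever they lie.

Next I'll draw each duplex separately and mark the bases facing the two mutations. My substitutions must restore pairing at each plausible site without disturbing the Shine-Dalgarno core, start codon or local fold. Two sites would mean three new fusions: one for each site, and one carrying all four changes.

Those three and the original each get empty vector, wild-type sRNA and variant, making twelve strains. Fold repression is Miller units with empty vector divided by Miller units with sRNA. Each fusion needs its own baseline, since leader edits can shift expression by themselves.

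I'll read the panel as a whole. If only the combined fusion responds well to the variant and escapes wild type, both sites contribute. If each single responds to both sRNAs, they are probably redundant. Lingering wild-type repression is therefore no reason to discard a site. If one single switches cleanly, pairing is established without more cloning.

I'll check a combined switch by gel shift, comparing both sRNAs on the doubly altered RNA. Claiming that two molecules bind simultaneously would take a stoichiometry measurement.

The need for joint repair rests on one known pair, so I can't assume it applies here. If I find no other site and rescue fails, or the combined fusion fails too, I'll consider misfolding, a wrong prediction or indirect regulation.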